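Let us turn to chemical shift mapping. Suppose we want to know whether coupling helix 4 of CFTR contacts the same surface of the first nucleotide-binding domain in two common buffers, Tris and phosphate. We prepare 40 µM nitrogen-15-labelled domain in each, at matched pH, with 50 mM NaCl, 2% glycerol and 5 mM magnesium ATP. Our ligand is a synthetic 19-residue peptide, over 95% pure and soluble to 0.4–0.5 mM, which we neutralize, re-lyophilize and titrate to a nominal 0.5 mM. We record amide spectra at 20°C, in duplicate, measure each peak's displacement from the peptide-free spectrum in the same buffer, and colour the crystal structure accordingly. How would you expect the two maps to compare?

Let's follow the peptide from vial to coloured structure. It probably starts with residual acid from purification, which could move pH-sensitive peaks, especially in Tris near neutrality. We have neutralized it, though, so little acid reaches the tube, and a final pH reading will confirm that.

Next it must dissolve. At a nominal 0.5 mM, some may precipitate, perhaps differently in each buffer. But having 0.4 instead of 0.5 mM in solution lowers occupancy by at most about a fifth. That scales the displacements without moving the patch.

Once dissolved, could it stick indiscriminately or change the solution? It amounts to only about 1 mg/mL, too little for appreciable crowding, and its counterions add little to the salt already present. Weak secondary contacts are possible, but to redraw one map they would have to rival the main interaction and depend strongly on buffer. We have no particular reason to expect that, although a scrambled peptide would help establish specificity, which agreement between buffers cannot prove.

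Finally, binding becomes a peak displacement. Phosphate may associate with the domain and raise ionic strength, but subtracting each buffer's own peptide-free spectrum removes the baseline differences, and 5 mM MgATP should keep the nucleotide site occupied in both.

We should therefore expect essentially the same map, with the strongest changes around the groove that receives coupling helix 4 near F508. Amplitudes and a few borderline residues may differ, and any distant shifts need not represent direct contacts.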